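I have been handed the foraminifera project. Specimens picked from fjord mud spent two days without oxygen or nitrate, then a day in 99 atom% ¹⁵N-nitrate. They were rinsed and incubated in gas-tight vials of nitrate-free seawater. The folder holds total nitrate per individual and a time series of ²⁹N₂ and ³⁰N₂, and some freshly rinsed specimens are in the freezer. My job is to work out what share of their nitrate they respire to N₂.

My first thought is to divide labeled gas by nitrate lost, but those quantities count different things. The loss includes any nitrate carried in from the fjord. Rinsing cannot reach that, and I have no evidence that two days exhausted it. If half the store was old, complete denitrification would look like 50% conversion.

So I need the store's own labeled fraction, f. I will freeze and thaw at least three groups of the saved specimens, allow for nitrate in adhering water, and divide ¹⁵N-nitrate by total nitrate in each extract.

The labeled nitrogen in the gas is the rise in excess ²⁹N₂ plus twice the rise in excess ³⁰N₂. Dividing that by f, and then by the fall in total stored nitrate, gives my answer. The uncertainty in f belongs in the error bars.

With no nitrate outside the cells, f should hold steady, though recovery significantly above 100% would make me recheck. Only a shortfall that survives this calculation would send me looking for leakage or other products.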